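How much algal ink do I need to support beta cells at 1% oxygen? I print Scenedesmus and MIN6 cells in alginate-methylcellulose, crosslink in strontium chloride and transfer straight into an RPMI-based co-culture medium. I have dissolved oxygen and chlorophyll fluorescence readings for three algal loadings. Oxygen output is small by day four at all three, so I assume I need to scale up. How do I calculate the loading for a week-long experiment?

The natural first move is to divide the beta cells' oxygen demand by the output per volume of algal ink. Your present output may come from dying algae, though. Scenedesmus transferred straight from strontium into RPMI-based medium can die over several days while looking normal at first, and printing more will not fix that. Remeasure after adding a five-minute soak in TRIS-phosphate (TP) algal medium.

1. Make TP using 0.75 g/L sodium nitrate instead of ammonium chloride. For culture, combine RPMI and TP at 3:1, with full-strength serum, supplements and algal trace elements. Substitute 100 µg/mL ampicillin for penicillin/streptomycin.
2. Print your three loadings close to the MIN6 ink, with minimal contact.
3. After ten minutes in 70 mM SrCl₂, remove the bath and **immediately submerge everything in TP for the full five minutes**. Rinsing saves little activity, and nobody should assume a buffer wash is equivalent.
4. Switch to culture medium at 37 °C and 5% CO₂, under red light of 590–660 nm at about 100 µmol photons/m²/s.
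5. Run unsoaked prints and TP-only algal prints alongside, since the evidence covers a single strain in this blend. On days one, four and seven, record colour and Y(II) = (Fm′ − F)/Fm′, with F the steady signal in light and Fm′ the saturating-pulse peak. Soaked algae can take four to seven days to catch up, so check oxygen before rejecting them.
6. Confirm MIN6 viability with and without the soak. The insulin stimulation index can look respectable with most cells dead.

Now do your division. In sealed vessels, measure the oxygen slope for MIN6-only prints and for soaked algae-only prints under your culture conditions, and multiply each slope by the liquid volume. Demand divided by net output per microlitre of ink gives a starting ink volume. Use the week's lowest output, then verify the loading at 1% oxygen, since shading and diffusion can spoil proportional scaling.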